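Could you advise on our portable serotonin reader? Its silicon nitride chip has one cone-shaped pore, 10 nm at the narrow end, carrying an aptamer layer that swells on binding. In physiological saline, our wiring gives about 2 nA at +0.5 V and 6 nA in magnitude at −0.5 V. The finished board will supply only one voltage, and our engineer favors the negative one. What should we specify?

Plan on +0.5 V, and measure serotonin as the fractional rise over the blank current.

Swelling dilutes the DNA's charge, weakening rectification, and is thought to let ions through more easily. Both changes increase your smaller current. They push your larger current in opposite directions, so the engineer's choice could deliver plenty of current with hardly any response.

Before committing the board, sweep a chip through both polarities at several concentrations, because the balance may differ in your geometry. Look for a climbing low-current branch and a comparatively steady high-current branch.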